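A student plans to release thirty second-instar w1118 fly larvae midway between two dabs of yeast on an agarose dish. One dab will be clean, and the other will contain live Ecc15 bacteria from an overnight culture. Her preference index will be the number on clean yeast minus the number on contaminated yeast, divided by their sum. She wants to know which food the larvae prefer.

The index can reflect aversion only if conditions allow aversion to appear. Overnight cells are in stationary phase and probably need more nourishment than yeast supplies before they make deterrent cues. Whatever the cause, larvae stay on this mixture on agarose but flee it on LB or apple agar. It follows that a zero on agarose cannot establish indifference. She should therefore use LB, scoring at 20 minutes and again at 120, when avoidance is clear. Before interpreting any zero, she should compare departures from clean and contaminated yeast on both surfaces for 2.5 hours.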